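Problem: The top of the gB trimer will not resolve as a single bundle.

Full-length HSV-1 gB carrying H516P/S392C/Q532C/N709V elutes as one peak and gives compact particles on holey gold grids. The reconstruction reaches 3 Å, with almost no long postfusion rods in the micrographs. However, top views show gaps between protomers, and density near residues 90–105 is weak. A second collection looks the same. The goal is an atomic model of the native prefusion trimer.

The usual response is to collect more images or add stabilizing mutations, but neither removes the cause. This construct adopts the primed conformation despite its prefusion label. The central helix is straight both before priming and after fusion, and H516P favors the bent form in between. Q532C also lies in the direction that the 392 loop travels during opening.

Remedy: Revert all four substitutions. Produce tagged wild-type gB (31–904) behind a signal peptide in human suspension cells, and solubilize it with DDM/CHS at pH 8. With its membrane-proximal region and tethering helix intact, expect around 80% to stay closed. If a mixture is unacceptable, introduce only S392C/A527C. This pair matches the closed geometry and should close the whole population, at the cost of local distortion near residue 392.

Confirmation: Run 3D subclassification on the compact particles, looking for a sealed apex and straight, tightly packed helices. Compare any mutant with wild type. Tally the states yourself, because the supporting evidence is narrow, and remember that aggregated postfusion trimers can escape picking.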